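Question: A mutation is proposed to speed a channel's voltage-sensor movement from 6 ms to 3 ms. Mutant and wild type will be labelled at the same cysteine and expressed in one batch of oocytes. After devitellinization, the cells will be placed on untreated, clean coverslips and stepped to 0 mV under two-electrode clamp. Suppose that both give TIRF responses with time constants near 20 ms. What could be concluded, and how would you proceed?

Model answer: In both groups, the stimulus reaches the observed surface by way of a tight space between that surface and its support. So thin a layer of electrolyte conducts poorly, and the surface charges slowly. Whenever a slow stage precedes a fast one, the overall response mostly reports the slow stage, and differences downstream are obscured.

The shared slow stage here is the charging of membrane sealed to glass, which the electrodes do not reveal. It can take 10 ms or more, and varies with contact size. Similar traces would therefore not show that the mutation has no effect, nor that either sensor takes 20 ms. A real twofold acceleration could be thrown away.

The experiment should be repeated with the membrane lifted on a saline-permeated polymer layer, still inside the roughly 100 nm evanescent field. The aim is room for current, which a few nanometres of blocking protein cannot be assumed to give. High-molecular-weight polyethylenimine supplies it, even though polycations are normally used to stick cells down. Clean coverslips are exposed to the 750 kDa polymer, at about 8.6 mg/mL in saline, for 30 minutes, then rinsed well and kept under saline. The dye di-8-ANEPPS should be used to test whether the underside charges several times faster than 3 ms. Because such speed is not assured, both rates should also be measured by cut-open voltage-clamp fluorimetry.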